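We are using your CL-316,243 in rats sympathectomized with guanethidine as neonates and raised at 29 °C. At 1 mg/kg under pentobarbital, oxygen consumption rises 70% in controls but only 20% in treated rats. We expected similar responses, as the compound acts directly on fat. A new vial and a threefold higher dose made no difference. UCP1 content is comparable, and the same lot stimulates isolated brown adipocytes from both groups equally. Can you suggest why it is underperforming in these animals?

The likeliest explanation is that the treated rats cannot deliver enough oxygen to their brown fat under pentobarbital. Your cell results and dose increase argue strongly against a compound or receptor problem. CL bypasses the nerves to fat, but thermogenesis in vivo still needs a large rise in blood flow. Pentobarbital depresses circulation and breathing, and sympathectomized rats probably cannot compensate, especially with β3 vasodilation added.

I would first repeat the test in conscious, habituated rats at 29 °C. Allow about 90 minutes in the chamber, inject saline to measure the handling response, and give 1 mg/kg subcutaneously once they settle. Record for about three hours and compare the sustained rise. If most of the gap closes, that implicates an interaction with anesthesia.

The circulatory mechanism is unproven. To test it, record arterial pressure, oxygen saturation, and core and interscapular temperatures in three or four anesthetized rats per group, adding Doppler flow over the pad if available. Falling pressure with little increase in flow would support this explanation. Then see whether warmed saline, about 10 mL/kg given slowly intravenously, restores the response.

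The next possibility is that they cool more or are more deeply anesthetized at the same pentobarbital dose. Low core temperature or saturation would reveal this. Start both groups at 37 °C, titrate the anesthetic individually, and ventilate if needed. Compare absolute oxygen increments as well, in case the baselines differ.

If the deficit persists awake, measure brown fat perfusion with microspheres and check that UCP1 is comparable per whole depot, since equal amounts per milligram can conceal less tissue.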